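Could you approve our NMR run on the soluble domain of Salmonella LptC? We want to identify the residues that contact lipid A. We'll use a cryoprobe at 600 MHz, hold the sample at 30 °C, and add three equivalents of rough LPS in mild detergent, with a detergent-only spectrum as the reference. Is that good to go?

Your readout assumes that a water-shy ligand actually gets to the protein. Such substances can remain largely inaccessible, leaving too little complex to detect. With rough LPS, you could then mistake contact residues for bystanders. The E. coli transport proteins can show nothing with it even in detergent, and I suspect yours may too, so any negative would need retesting with smooth LPS.

I'd simply start there, and omit the detergent. The O-antigen aids dispersal without having to bind. Add purified smooth LPS in matched buffer, first at 0.1 mg/mL, and follow intensities as well as positions. Domain-wide fading, probably caused by micelle binding, affects some other proteins at 0.2–0.5 mg/mL. If your peaks survive, go on to about 0.8 mg/mL, where a protein behaving like its E. coli relative should show small, mappable shifts, still short of saturation.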